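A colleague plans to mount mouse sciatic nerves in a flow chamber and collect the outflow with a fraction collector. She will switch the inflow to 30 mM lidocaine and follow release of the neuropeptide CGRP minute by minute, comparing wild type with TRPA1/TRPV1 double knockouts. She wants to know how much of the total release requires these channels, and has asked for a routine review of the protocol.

The concentration needs changing. At 30 mM, lidocaine releases CGRP from this nerve without either channel, and it somehow depresses wild-type output too. Double knockouts then resemble controls, so she risks concluding that the channels are irrelevant. At 10 mM, wild-type release is larger, and deleting both channels abolishes it. Since a flow chamber may alter drug exposure, she should first try a few nerves of each genotype, recalibrating unless strong baseline-subtracted release almost disappears in the knockouts. I recommend going ahead with 10 mM in the inflow.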